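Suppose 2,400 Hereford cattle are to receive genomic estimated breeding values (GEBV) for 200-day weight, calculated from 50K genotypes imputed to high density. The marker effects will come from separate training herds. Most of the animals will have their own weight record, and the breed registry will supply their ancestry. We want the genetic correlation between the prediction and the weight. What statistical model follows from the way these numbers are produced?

Begin with an ideal prediction, g = Zb, where Z holds true allele counts and b holds fixed marker effects. Allele counts are inherited additively, so under a correct pedigree g has expected covariance A × Va1, where A is the relationship matrix and Va1 is the additive variance. Its expected heritability is 1, however poor the marker effects are.

The prediction we actually receive is (Z + D)b, where D contains any genotyping or imputation errors. The term Db need not follow inheritance, and the recorded A need not match true descent. Nothing therefore guarantees that the pedigree accounts for all GEBV variance. In beef cattle data of this kind, estimated GEBV heritability can be as low as about 0.4, although the algebra does not establish which cause is responsible. Fixing the residual near zero would conceal such a shortfall, so we write:

GEBV = mean + a1 + e1

Weight = contemporary group + a2 + maternal genetic effect + maternal permanent environment + e2

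The additive effects have variances Va1 and Va2 and covariance Ca. The residuals have variances Ve1 and Ve2. Their covariance, Ce, is informed only by animals with both observations, which this design supplies. Freeing Ve1 and Ce costs two parameters.

To fit the model, keep training animals out and discard animals whose genotypes contradict their ancestry. Construct A from three or more ancestral generations where available. Pre-adjust the weights, delete single-record contemporary groups and estimate all components together by REML. Then calculate:

GEBV heritability = Va1 / (Va1 + Ve1)

Genetic correlation = Ca / √(Va1 × Va2)

A precisely estimated heritability near 1 recovers the ideal case, in which a negligible residual suffices. A clear shortfall is a reason to inspect parentage, sample identity, imputation and relatedness, the last because sparse links could let e1 absorb real genetic variance.

For these Herefords, leave both Ve1 and Ce free and present both ratios with standard errors.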